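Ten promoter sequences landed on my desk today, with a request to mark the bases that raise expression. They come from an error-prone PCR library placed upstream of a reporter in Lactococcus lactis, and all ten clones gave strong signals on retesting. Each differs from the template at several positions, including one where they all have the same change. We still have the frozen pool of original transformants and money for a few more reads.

Before I mark that position, I need to know whether an ordinary library member has the change too. A trace variant in the template could have taken over during PCR or cloning. Its descendants would carry assorted extra errors, so ten different sequences needn't mean ten independent origins. The template read cannot tell me the library's composition.

I'll spend the reads on four colonies from the frozen pool, selected only for plasmid retention and picked blind to reporter signal. Then I'll list all changes in both groups. If the common change turns up in those four, I'll call it probable background and look for clusters among the winners' other changes.

If it doesn't turn up, I still can't call it rare. Four clones miss a variant at 20% frequency about four times in ten, so claiming enrichment would take more sequencing.

Either way, I'll rebuild the common change and each candidate separately in a colony-purified, verified parent construct, and measure expression against that parent in fresh cells. Any candidate that does nothing alone will also be tried with the common change.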